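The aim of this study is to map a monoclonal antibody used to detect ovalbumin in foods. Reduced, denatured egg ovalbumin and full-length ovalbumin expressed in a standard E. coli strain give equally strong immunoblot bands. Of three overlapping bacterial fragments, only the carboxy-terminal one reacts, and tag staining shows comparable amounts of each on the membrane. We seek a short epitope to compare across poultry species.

These bands arise when antibody recognizes unfolded chains on a membrane. Negative fragments can conceal reactive domains when binding depends on glycans or on exposure within a folded construct. Here, denatured bacterial ovalbumin lacks glycans yet binds fully, indicating a linear peptide epitope.

We will therefore subdivide only the reactive fragment, using 15-residue peptides offset by three. The region shared by positive peptides will define the candidate epitope, which we will confirm by peptide competition against whole ovalbumin. The negative fragments need no further division, and glycosylation mutants are unnecessary.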